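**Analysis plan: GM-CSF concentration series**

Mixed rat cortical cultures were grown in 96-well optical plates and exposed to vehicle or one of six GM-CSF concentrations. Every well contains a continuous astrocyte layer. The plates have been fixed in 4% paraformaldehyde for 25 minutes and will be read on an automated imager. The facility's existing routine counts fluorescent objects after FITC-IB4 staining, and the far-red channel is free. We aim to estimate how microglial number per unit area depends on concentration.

**Primary outcome.** Total microglia will be defined by Iba1 staining. The existing routine is unsuitable for totals because IB4 can label round, activated cells strongly while leaving ramified cells about as dim as the astrocytes. No threshold separates signals that overlap. Vehicle wells would probably lose the most cells from the count, so any rounding caused by treatment would exaggerate the concentration response.

**Procedure.**

1. We will permeabilize with 0.1% Triton X-100 and block in 2% donkey serum for two hours.
2. All wells will receive rabbit anti-Iba1 overnight at 4°C. The dilution will start at 1:800 and be adjusted on spare vehicle wells until fine processes are visible.
3. We will apply a Cy5 secondary for one hour, FITC-IB4 in buffer containing calcium, and a nuclear dye.
4. The instrument will acquire at least ten random sites per well at constant settings. Lectin signal will play no part in site selection.
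5. Every nucleus in an Iba1-positive cell body will enter the total, regardless of shape or FITC intensity.
6. A second classifier will identify the round, IB4-bright subset. Its size and intensity limits will be fitted to coded, manually scored images, with nearby astrocytes as the brightness reference, and then locked.

**Reporting.** We will plot total density and round fraction against concentration, comparing sister wells stained together. The round fraction is the number of round, IB4-bright, Iba1-positive cells divided by the Iba1 total. Any claim of activation will require support from MHC II or IL-6.

**Validation.** The loss of ramified cells has only been described qualitatively, so we will assume no correction factor. We will mark cells in vehicle images using FITC alone, then uncover Cy5 and calculate the detected proportion for round and ramified cells separately. Lectin-only totals will be acceptable for later plates only if they agree with Iba1.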